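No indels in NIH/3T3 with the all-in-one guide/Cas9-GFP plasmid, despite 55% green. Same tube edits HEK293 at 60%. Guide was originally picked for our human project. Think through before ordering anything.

My best bet is that the human guide doesn't match the mouse locus. The 60% editing in HEK293 clears the plasmid prep, and 55% green says delivery to the 3T3s is adequate. Even conserved exons carry synonymous differences, and one change in the PAM or the 10 to 12 bases beside it can be enough to stop cutting.

So first I'll align the spacer against the mouse gene, using genomic sequence, and check for an adjacent NGG. I'll check the genotyping primers at the same time. If those also came from the human project, I could be reading a paralogue or contaminating human DNA. Running my existing 3T3 read through BLAST, or sequencing the amplicon if I only have a gel, will confirm the locus and reveal any variant in our cells.

If the spacer or PAM differs, I need mouse guides, and tuning the transfection is a waste of time. I'll pick three in CRISPOR against an early coding exon shared by the relevant isoforms and clone them into the empty version of this backbone. Human U6 works in mouse cells, so the order is just oligos and possibly primers.

If the match is perfect, the next suspect is modest editing that my assay missed. I'll sort green cells at 48 hours, harvest around day five, and Sanger sequence a 500 to 700 bp amplicon for TIDE or ICE against untransfected cells, since T7E1 can miss single-base indels. Alongside, I'll run a validated mouse guide, such as one against Rosa26, if I can borrow it in the same backbone.

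If that control cuts and mine doesn't, the site is probably poorly accessible in 3T3s and I'll redesign anyway. If neither cuts, I'll suspect low Cas9 expression and fall back on electroporating Cas9 RNP. Nothing gets ordered until I've done the alignment.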